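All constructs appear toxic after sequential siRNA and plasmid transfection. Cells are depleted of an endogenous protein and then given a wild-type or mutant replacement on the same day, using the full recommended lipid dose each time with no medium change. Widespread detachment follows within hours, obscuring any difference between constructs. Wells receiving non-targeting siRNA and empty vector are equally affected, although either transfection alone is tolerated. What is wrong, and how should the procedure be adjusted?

The cells are almost certainly suffering cumulative lipid toxicity from two full doses in the same medium. The controls detach too, and each transfection alone is tolerated, so neither the knockdown nor the constructs are to blame.

1. Transfect the siRNA first, at about 10 nM, in antibiotic-free medium. Reverse transfection at seeding saves a day.
2. Replace the medium the next morning, or after 4 to 6 hours for sensitive cells.
3. Add the siRNA-resistant plasmid 24 to 48 hours after the siRNA, in fresh medium at 70 to 80% confluence. Start with half the usual lipid and DNA, about 250 ng per well of a 24-well plate.
4. Change the medium after 4 to 6 hours and assay 24 to 48 hours later.

Pilot this with non-targeting siRNA and a GFP plasmid at quarter, half and full doses, choosing the lowest that gives adequate expression with an intact monolayer. Then confirm by blot that knockdown persists and the replacements are equally expressed on the assay day.

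If depletion harms the cells before rescue arrives, co-transfect siRNA and plasmid using a single dose of a reagent suited to both, such as Lipofectamine 2000. If detachment continues, make stable inducible lines so that only the siRNA needs lipid.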